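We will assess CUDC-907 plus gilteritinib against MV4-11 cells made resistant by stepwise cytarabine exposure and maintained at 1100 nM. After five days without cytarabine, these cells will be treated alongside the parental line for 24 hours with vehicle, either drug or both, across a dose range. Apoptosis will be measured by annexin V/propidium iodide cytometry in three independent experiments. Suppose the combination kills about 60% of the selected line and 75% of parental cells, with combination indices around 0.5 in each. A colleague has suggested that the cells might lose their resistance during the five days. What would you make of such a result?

I first wonder what a drug-free interval assumes about a resistant line. It works when resistance is heritable, and can mislead when cells are only transiently tolerant. Stepwise selection to growth in 1100 nM cytarabine usually produces the heritable kind, often through loss of deoxycytidine kinase or reduced nucleoside uptake. Five days allows only roughly three to five doublings. For sensitive cells to take over, they would have to be common already and grow much faster, which is implausible after continuous selection. A reversible component might fade, but wholesale loss is unlikely. The washout is also useful, since residual cytarabine would make this a three-drug experiment.

Then I consider whether the readout suits both lines. Annexin V and propidium iodide measure death directly, so a difference in growth rate distorts them less than it would a metabolic assay. A slower-growing line could still die later, which means that 60% against 75% at 24 hours might partly reflect timing. That limits what I would read into the gap, but it cannot create the substantial killing in the selected cells. The combination indices rest on each line's own single-drug curves, and 0.5 is comfortably below additivity if those curves span the relevant effects.

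I would take the result at face value: the combination induces substantial apoptosis and acts synergistically in both lines, with somewhat less killing in the cytarabine-resistant cells at these doses and this time. That makes mechanistic sense, because neither drug needs the pathway that activates cytarabine. I would keep the five-day washout, and a parallel cytarabine dose response would document the resistance for your colleague, though I expect it to persist. The claim is that the combination remains active against this resistant line, which does not imply that it restores cytarabine sensitivity.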